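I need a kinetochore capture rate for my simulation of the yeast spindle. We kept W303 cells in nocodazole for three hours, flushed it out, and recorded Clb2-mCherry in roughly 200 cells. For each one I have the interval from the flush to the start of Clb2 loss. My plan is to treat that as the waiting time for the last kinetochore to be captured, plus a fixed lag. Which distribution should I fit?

Hold off on fitting, because those intervals measure APC/C activation. After this treatment, half or more of exiting cells may slip out while kinetochores are still signalling, so capture would look too fast.

Refilm from G1 with Mad2-GFP added. Take each cell's maximum in deconvolved, maximum-projected, Laplacian-of-Gaussian-filtered stacks, and set the threshold at 1.1 times the highest G1 value. Use sustained Mad2 clearance before Clb2 decline as your proxy for final capture. Cells still above threshold at onset have slipped, so model that as a competing outcome. Your present traces cannot supply a capture rate.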